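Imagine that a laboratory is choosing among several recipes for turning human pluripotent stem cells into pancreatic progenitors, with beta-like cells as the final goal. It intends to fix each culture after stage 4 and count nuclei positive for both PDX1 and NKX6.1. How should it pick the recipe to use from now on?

Cells can carry both pancreatic markers while also running an intestinal program. In at least one recipe without BMP inhibition, such progenitors express CDX2 and yield very few beta-like cells.

**1. What should be counted?**

Add CDX2 to the stage 4 stain, with definitive endoderm as a negative control. Calculate triple-positive cells divided by all PDX1+/NKX6.1+ cells. Overall CDX2 misleads because good cultures can express it in NKX6.1-negative cells.

**2. Is that fraction enough to rank the recipes?**

No. It has no established threshold, and a low value does not ensure success. Induce sister wells, score NEUROD1 and NKX2.2 after three days, and continue others to a C-peptide+/NKX6.1+ count.

**3. What follows from the results?**

Where induction is weak despite little co-expression, examine the induction recipe first. Where it is weak with extensive co-expression and no BMP inhibitor, supply 50 ng/mL Noggin across stages 2–4. Keep an unmodified arm, since responses differ among lines and protocols. Then adopt the recipe with the best C-peptide+/NKX6.1+ yield.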